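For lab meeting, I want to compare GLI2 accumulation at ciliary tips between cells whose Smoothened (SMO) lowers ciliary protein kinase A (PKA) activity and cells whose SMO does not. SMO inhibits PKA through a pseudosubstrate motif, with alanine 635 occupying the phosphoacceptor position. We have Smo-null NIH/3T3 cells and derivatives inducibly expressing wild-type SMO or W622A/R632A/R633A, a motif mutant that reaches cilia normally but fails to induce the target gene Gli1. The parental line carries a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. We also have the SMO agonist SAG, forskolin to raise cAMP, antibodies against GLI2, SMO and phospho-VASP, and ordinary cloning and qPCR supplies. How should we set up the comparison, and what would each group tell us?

The tempting design calls wild type the PKA-lowering group and the triple mutant the non-lowering group. But what we know about the mutant is that it reaches cilia and fails to induce Gli1. Has anyone measured its effect on ciliary PKA? From your description, no.

So imagine that it still lowers PKA, though other labs' results with transcriptionally inactive SMO mutants are mixed on this point. From general Hedgehog biology, active SMO can couple to Gi and promotes removal of GPR161, a cAMP-raising receptor, from cilia. Either could survive loss of the pseudosubstrate motif. Gli1 might then fail because the motif is needed to suppress residual PKA or protect GLI at a later step. Normal GLI2 accumulation in the mutant would look independent of PKA when we had actually compared two PKA-lowering lines.

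The simpler account is that direct inhibition does most of the work, and the Gli1 defect fits it. But that defect fits both accounts, and I would not bet the comparison on either. Failed trafficking is already excluded. Changing alanine 635 to serine should turn the pseudosubstrate into a substrate, but it could leave the same cAMP routes intact, so new cloning would not settle the group assignments. Your reporter can.

I would use null, wild-type and triple-mutant cells carrying that reporter, introducing it if they did not inherit it. Serum-starve them, induce comparable ciliary SMO, and treat with vehicle or SAG. Measure ciliary phospho-VASP relative to GFP, with tip GLI2 and Gli1 in parallel cultures. If basal phosphorylation is too faint to show a fall, use a submaximal forskolin dose throughout, chosen so that wild type still responds to SAG, since strong PKA activation can itself block tip accumulation.

Wild type should show lower PKA and more tip GLI2, while null cells give the response without SMO. If the mutant leaves PKA high, it is your intended comparator, and its GLI2 shows whether accumulation can occur without that fall. If it lowers PKA, it instead tests what the motif contributes beyond that fall. Let phospho-VASP assign the groups before you interpret GLI2.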